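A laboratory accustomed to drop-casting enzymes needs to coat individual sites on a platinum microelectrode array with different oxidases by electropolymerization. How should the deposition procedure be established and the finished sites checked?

I would entrap each oxidase in poly(o-phenylenediamine), energizing one site at a time in a separate bath for each enzyme. Establish the method with inexpensive glucose oxidase first. The film stops growing at roughly 10 nm and rejects ascorbate well, but holds much less enzyme than a drop-cast layer, so expect smaller signals.

Clean the platinum by cycling in 0.5 M sulfuric acid between about −0.2 and +1.2 V versus Ag/AgCl, if the array tolerates it, and confirm that the bare sites respond similarly to peroxide. Start with 300 mM fresh monomer, near saturation, and about 1 mg/mL enzyme in deoxygenated buffer, using acetate near pH 5.2 for glucose oxidase or neutral phosphate for acid-sensitive enzymes. Check the pH before adding enzyme. Hold the chosen site at +0.65 to +0.7 V for 15 minutes without stirring, leaving the others disconnected. The current should decay to a low plateau.

Dilute monomer can give a film that blocks ascorbate well but holds little active glucose oxidase. This may not hold for every setup or enzyme, so compare 300 mM with lower concentrations, such as 100 and 10 mM, on several sites for each oxidase. Choose the recipe with the lowest ratio of ascorbate to substrate current. Then find the least enzyme that maintains sensitivity, over about 0.5 to 5 mg/mL. Longer deposition adds little. A small humidified well saves enzyme.

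Rinse thoroughly between baths and deposit the most fragile enzyme last. Make a polymer-only sentinel site for background subtraction, preferably first, and expose it to every bath, because enzyme also adsorbs on unpowered sites. Soak the finished array in cold PBS overnight.

Calibrate all sites together at +0.7 V in air-saturated PBS at the working temperature, adding each substrate separately. Record sensitivity, linear range, response time and next-day drift. Then add 250 µM ascorbate, other relevant interferents and finally 10 µM peroxide. A site that sees peroxide but not its substrate lacks active enzyme, while a large ascorbate response means a leaky film. A response to the wrong substrate that falls with flow suggests peroxide drifting from a neighbor, whereas one that persists suggests misplaced enzyme.

If sensitivity is inadequate, polypyrrole gives thicker films, but needs overoxidizing. For costly enzymes, microspotting with BSA and glutaraldehyde, plus an electropolymerized barrier, is more economical.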